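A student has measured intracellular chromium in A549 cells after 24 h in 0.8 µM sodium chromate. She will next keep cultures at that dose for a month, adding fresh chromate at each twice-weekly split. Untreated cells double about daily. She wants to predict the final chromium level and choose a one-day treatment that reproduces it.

**1. What is the usual prediction, and its flaw?**
Balancing uptake against daily division predicts twice the 24 h level. That assumes constant uptake per cell, whereas passaged cultures can settle near one third of that first reading.

**2. Would slower growth guarantee a higher burden?**
No. Levels can stay low despite reduced growth and redosing, for unresolved reasons.

**3. How should she choose the dose?**
Evidence is limited, so she should measure the plateau first. Using background-subtracted burdens, she calculates 0.8 µM × chronic/acute, perhaps 0.3 µM, then tests doses around it at matching density.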